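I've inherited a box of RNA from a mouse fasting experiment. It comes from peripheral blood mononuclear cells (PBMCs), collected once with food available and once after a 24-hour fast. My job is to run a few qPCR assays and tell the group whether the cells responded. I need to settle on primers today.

These samples come from animals whose insulin fell and whose fat stores released fatty acids. Fatty acids activate PPARα, so I'm tempted to order its targets, which do rise in fasting human PBMCs. But in mouse PBMCs at 24 hours, Cpt1a and Slc25a20 don't clearly rise, and Plin2 goes down. I could end up calling a good experiment a failure.

I'll follow the insulin signal instead. Its decline represses the SREBP-1 lipid synthesis pathway, so I'm ordering Srebf1, Insig1 and Scd1 and expecting less of each.

For every sample, I'll subtract the mean reference Ct from the target Ct. The fasted value minus the fed value gives ΔΔCt, and I want 2^(−ΔΔCt) below one across the group. That only works if the controls had really eaten and their expression is high enough to show a drop.

Support for this panel is limited, and labs don't all agree. I'll try it first on a few pairs whose weight and ketone records confirm the fast.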